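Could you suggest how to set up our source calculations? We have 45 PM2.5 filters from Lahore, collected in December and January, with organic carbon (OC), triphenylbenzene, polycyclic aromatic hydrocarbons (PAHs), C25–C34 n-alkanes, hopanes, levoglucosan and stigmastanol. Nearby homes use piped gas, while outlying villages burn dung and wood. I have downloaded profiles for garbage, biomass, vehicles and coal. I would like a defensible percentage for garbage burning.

Most people would fit those four profiles and count on triphenylbenzene to hold garbage steady, but that leaves the PAHs from gas to be explained by something else. A chemical mass balance compromises among all its markers, so it can raise garbage despite overshooting triphenylbenzene. Gas may be only 1–2% of OC, yet garbage can come out around one and a half times as large without it.

Add natural gas to your base run, even though it has no tracer of its own. Keep the PAHs and both odd and even alkanes, and look at their influence on garbage in the modified pseudo-inverse normalized matrix.

Next, delete only gas and compare all contributions. You need this test because the effect's size is not well established. Similar R² and χ² do not mean similar answers, and explaining more OC does not make a run better. Give weight to local fuel use and any overprediction of triphenylbenzene.

Then restore gas and try other garbage and biomass profiles one at a time, letting stigmastanol guide your use of dung. Quote the base percentage with the resulting range.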